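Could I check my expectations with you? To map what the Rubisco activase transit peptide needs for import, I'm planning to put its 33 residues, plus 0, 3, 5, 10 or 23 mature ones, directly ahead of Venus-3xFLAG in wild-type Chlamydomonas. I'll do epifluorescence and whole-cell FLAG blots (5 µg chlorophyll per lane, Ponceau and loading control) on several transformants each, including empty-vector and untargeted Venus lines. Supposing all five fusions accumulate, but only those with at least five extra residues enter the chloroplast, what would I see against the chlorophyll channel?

You'd see Venus overlapping the cup-shaped chlorophyll signal in the +5, +10 and +23 lines. In the +0 and +3 lines, it should lie outside the chloroplast, mainly in the hollow of the cup and towards the flagellar end, much like untargeted Venus.

That follows from the cell's layout. A single chloroplast wraps around the nucleus and much of the cytoplasm, so stromal Venus traces the cup, while excluded Venus fills the space it encloses. The overlap needn't be perfect, since chlorophyll sits in the thylakoids, and you may see Venus around or within the pyrenoid, where chlorophyll is dim. Epifluorescence will add some haze, but the two patterns should be distinguishable when you focus through the middle of the cell. Your empty-vector lines will show how much autofluorescence leaks into the Venus channel.

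Could the need for five residues be peculiar to having Venus right at the junction? It could, since a different cargo might supply a suitable stretch itself. But that would matter only if you were proposing a minimum for other proteins. All five constructs here carry the same cargo, and you're asking where it ends up, so the prediction is unchanged.

Since all five accumulate, the shorter fusions should still give FLAG bands, and their absence from the chloroplast reflects failed import. Brightness will vary among transformants with insertion site, but the switch in pattern should consistently fall between +3 and +5.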